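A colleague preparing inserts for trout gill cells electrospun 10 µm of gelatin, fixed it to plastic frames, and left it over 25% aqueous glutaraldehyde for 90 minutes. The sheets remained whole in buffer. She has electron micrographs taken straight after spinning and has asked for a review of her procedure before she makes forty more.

Surviving buffer does not establish porosity, because humid vapor can fuse framed gelatin. She should spin the gelatin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers and give the whole stack the same exposure. The PVP turns into a film without engulfing the gelatin, apparently taking in moisture while the fibers above retain their size. She can then mount the stack dry, gelatin side up, and soak the backing away before quenching. Support for this approach is slim, so she should image treated sheets made both ways before scaling up.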